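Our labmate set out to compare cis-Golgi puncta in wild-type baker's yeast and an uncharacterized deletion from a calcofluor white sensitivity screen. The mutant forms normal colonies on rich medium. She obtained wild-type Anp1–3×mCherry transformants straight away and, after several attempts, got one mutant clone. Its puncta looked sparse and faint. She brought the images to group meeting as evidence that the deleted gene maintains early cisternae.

These images cannot yet support that conclusion, and the most useful next step is to change the marker. Calcofluor sensitivity suggests a wall defect, and Anp1 helps make wall mannoproteins. Tagging it may add a burden that this otherwise vigorous mutant cannot bear. The lone clone could carry a suppressor or a truncated tag. Even an intact fusion would look faint if the deletion disrupted the retrograde transport that keeps Anp1 in place.

She should exclude Mnn9 and Vrg4 too, since they serve the same pathway. A Golgi protein already tagged in her mutant would be best. Failing that, Yol107w is worth trying because it tolerates a green tag in the trafficking mutant ecm9Δ, although that guarantees nothing here.

She should transform both backgrounds together, alongside a SEC7 control, and keep several clones. Next she should verify colocalization with Anp1 in wild type, and examine separation from Sec7 and total versus punctate brightness in both strains. If puncta remain scarce despite adequate labeling, and restoring the gene brings them back, her interpretation becomes credible.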